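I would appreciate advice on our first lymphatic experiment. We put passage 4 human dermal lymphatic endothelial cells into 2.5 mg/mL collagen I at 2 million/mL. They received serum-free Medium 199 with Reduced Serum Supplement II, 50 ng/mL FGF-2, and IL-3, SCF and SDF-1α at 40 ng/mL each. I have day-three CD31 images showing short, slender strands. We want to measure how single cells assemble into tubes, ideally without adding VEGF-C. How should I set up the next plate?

Strands like these arise when lymphatic cells elongate and join but seldom open a lumen. Your five factors, counting the supplement's insulin, support blood endothelial tubes, whereas lymphatic cells mostly make cords that apparently dismantle. Excess contractility and regression signaling are suspected, though unproven. Waiting longer is unlikely to help.

Cast fresh gels exactly as before, and change the first feed. Immediately after the 30-minute polymerization, give your present medium with 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin. Together they raise cyclic AMP and inhibit p38 and HDAC6. Exchange the medium at 48 hours, retaining every ingredient, and fix at 72. Look for vacuoles, widening lumens and connected branches over 48–72 hours. You can leave out both VEGF-C and phorbol ester.

Take confocal cross-sections of your CD31 stain to confirm cavities, then quantify tube area at positions chosen in advance. This approach has mainly qualitative support from a single group, so film wells with and without drugs from seeding. That also separates structures that never formed from those that collapsed.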